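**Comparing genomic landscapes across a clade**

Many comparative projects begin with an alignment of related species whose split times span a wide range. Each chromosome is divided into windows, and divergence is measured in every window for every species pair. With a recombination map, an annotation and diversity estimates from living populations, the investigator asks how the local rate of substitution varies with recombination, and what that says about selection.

The covariance of divergence with recombination has two components. One is inherited from ancestral diversity and tends to be positive. The other is twice the split time multiplied by the covariance of substitution rate with recombination. Only the second accumulates. Biased gene conversion and positive selection push it up, whereas purifying selection pushes it down.

Because that balance varies along a chromosome, a single summary can mislead. Rapidly diverging ends may produce a positive, rising covariance even when the interior's is negative and falling.

First confirm that divergence increasingly turns upward at the ends. Then compute each pair's covariance over the full length and over the middle half, varying the boundary around the upturn. Fit each series against split time, halve the slopes, and estimate uncertainty from genomic blocks resampled jointly across pairs. Report the two results separately.

A negative, declining interior series is compatible with purifying selection slowing substitution where recombination is high, though it cannot exclude mutation rate variation. Published results disagree, so check every chromosome, along with exon density and GC content.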